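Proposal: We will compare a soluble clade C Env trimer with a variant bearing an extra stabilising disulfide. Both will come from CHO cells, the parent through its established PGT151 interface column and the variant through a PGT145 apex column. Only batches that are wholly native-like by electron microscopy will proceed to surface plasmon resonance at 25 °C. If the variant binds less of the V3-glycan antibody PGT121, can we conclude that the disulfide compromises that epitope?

Review: Gross misfolding is the obvious objection, and your microscopy requirement deals with it. However, each protein reaches the assay through a step that retains only a share of it, and the shares need not be alike. A difference in what was retained can then pass for a difference in what was made. In worm extracts prepared without detergent, a debris-clearing spin can remove more of a membrane-bound protein from a mutant than from controls, so that the mutant seems to contain less.

Here the columns do the clearing. If PGT145 retains trimers that bind PGT121 poorly, the variant will look worse, and you may abandon a harmless disulfide.

Your conclusion would therefore not follow. Column choice alone can move binding at sites remote from the capturing antibody, even among fully native-like preparations, probably because different glycan patterns are enriched. Apex selection lowers both V3-glycan and CD4-site binding relative to PGT151 selection in one clade C genotype, which is the very direction you would attribute to your design.

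Please pass each construct's harvest over both columns and a less selective 2G12 reference in parallel, with identical size exclusion. Match capture levels, and do not normalise to VRC01, whose binding may also shift. Report binding level separately from dissociation, and blame the disulfide only if the deficit persists when the columns are matched.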